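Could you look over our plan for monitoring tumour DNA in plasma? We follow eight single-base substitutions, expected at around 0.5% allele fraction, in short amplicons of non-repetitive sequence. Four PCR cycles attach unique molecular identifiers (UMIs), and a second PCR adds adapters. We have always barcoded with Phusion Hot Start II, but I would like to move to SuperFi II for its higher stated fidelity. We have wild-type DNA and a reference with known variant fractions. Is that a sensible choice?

Choose a high-fidelity proofreading enzyme for barcoding, as you propose. Your false positives will be base substitutions, which fidelity does predict. It matters especially in those first cycles, because an early error can take over a UMI family and survive consensus.

That reasoning would fail for short tandem repeats. There, strand slippage creates stutter, which neither fidelity nor a DNA-binding domain reliably predicts, and barcoding with SuperFi II can give about twice as much as Phusion. Your amplicons are non-repetitive, so there are no repeat units to slip between and that ranking does not apply.

Go ahead with an ordinary reagent verification.

1. Prepare wild-type and reference libraries with SuperFi II in its own buffer, keeping the adapter PCR unchanged.
2. Confirm that all eight targets yield enough UMI families to detect a 0.5% variant.
3. Build consensus sequences from families with at least three reads, and measure the wild-type background at each site.
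4. Adopt the enzyme if background and variant recovery meet your usual criteria.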